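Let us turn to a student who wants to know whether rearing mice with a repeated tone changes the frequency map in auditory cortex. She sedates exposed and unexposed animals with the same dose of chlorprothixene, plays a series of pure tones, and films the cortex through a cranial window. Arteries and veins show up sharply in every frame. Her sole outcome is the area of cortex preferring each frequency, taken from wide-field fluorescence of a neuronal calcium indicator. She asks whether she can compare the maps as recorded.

Some of you will want to change her sedative, so let us recall when that is necessary. Chlorprothixene can almost eliminate the widening of arterioles that follows a sound, even as wide-field neuronal responses stay close to normal. If she were measuring dilation, and could not work awake, we would tell her to leave it out and use about 1% isoflurane.

But look at her outcome. She measures neuronal calcium, and the vessels are merely in the picture. Nothing in her question requires them to dilate. Switching would have its own cost, because even 1% isoflurane suppresses responses in neuronal cell bodies.

So she carries on. She subtracts baseline fluorescence, divides by that baseline, and averages the repeats of each tone. She assigns each responsive pixel its best frequency and compares the areas across mice, reporting them as maps obtained under sedation.

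Findings on this drug are limited and vary between laboratories, so she should confirm, as you should, that control animals give repeatable maps that stand clear of silent trials.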